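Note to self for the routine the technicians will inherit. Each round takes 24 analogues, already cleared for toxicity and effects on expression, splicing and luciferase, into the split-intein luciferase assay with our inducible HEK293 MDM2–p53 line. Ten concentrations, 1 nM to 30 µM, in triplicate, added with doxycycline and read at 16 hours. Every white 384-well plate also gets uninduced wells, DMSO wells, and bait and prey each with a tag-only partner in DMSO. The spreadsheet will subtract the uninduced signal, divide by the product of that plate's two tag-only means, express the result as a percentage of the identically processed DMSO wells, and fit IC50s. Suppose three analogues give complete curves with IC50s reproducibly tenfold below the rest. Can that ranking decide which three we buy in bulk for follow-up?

Start with what happens in the well. Doxycycline induces bait and prey, their association lets the intein splice, and the resulting luciferase stays joined even if the partners separate. That would be troublesome if you added inhibitor after signal had accumulated, but your compounds go in with doxycycline, so they can act as the proteins appear. A compound could also lower the light by killing cells, reducing expression, blocking splicing or inhibiting luciferase, and you have already cleared those routes. Permeability, serum binding and stability over 16 hours can still affect the IC50, but they are legitimate parts of cellular potency when you are choosing compounds to pursue.

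Then the readings enter the spreadsheet. Subtracting uninduced signal removes the baseline. Dividing by the product of two tag-only means looks more worrying, since both could be small and noisy, and neither was measured with compound. But that product is one constant for the whole plate, and you divide the DMSO wells by it too. When you take the percentage, it cancels exactly, leaving the baseline-subtracted compound signal over the baseline-subtracted DMSO signal. Unless the product is zero, which would give an obvious spreadsheet error, it cannot move an IC50 or reorder analogues within or between plates.

That also means the division does not correct for splicing that happens without the MDM2–p53 interaction. However, a constant background of that kind raises the bottom of a curve without shifting its midpoint, and your three curves are complete, so their plateaus and midpoints are supported by data. Ten concentrations from 1 nM to 30 µM, assuming even logarithmic spacing, give roughly threefold steps, making a tenfold advantage about two full steps. Reproducibility at that size makes pipetting scatter an implausible explanation.

Yes, you can let that ranking decide, and buy those three. I am confident that it identifies the most potent inhibitors of the interaction in your cells among the analogues tested.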